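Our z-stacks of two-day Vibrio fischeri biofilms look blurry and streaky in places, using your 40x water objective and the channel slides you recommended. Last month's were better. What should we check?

My first suspect is movement during the scan, since Vibrio fischeri swims and loose biofilm sways. Stop the pump, clamp the tubing and scan one plane repeatedly. Streaks that change between frames mean motion, while persistent blur points to the optics.

- For motion, rinse gently with medium at the same salinity, wait ten minutes and scan faster with less averaging.
- For patchy or worsening blur, clean the lens and slide, and replace the immersion water, checking for bubbles.
- For blur throughout, check that the slide sits flat and any correction collar matches its base, usually 0.17 mm.
- For blur only at depth, compare thickness with last month's stacks, since thicker biofilms scatter more.

If it persists, image fluorescent beads in a spare slide to test the microscope itself.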